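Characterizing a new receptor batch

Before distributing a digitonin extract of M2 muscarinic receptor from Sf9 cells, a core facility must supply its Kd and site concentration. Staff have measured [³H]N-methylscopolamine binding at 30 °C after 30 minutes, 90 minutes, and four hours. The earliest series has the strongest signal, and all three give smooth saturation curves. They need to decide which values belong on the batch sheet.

Binding to this kind of extract is higher early in the incubation than it is at equilibrium. It reaches its maximum in about 20 minutes, then subsides to a level that persists from 9 to 21 hours. None of the three series belongs on the sheet, and the strongest is the most misleading.

Repeat the saturation measurement at about 15 hours. Alongside it, track concentrations below, near, and above the expected Kd of 10 nM, taking several first-hour samples and others at 3, 6, 9, 15, and 21 hours. Accept the fit when the last three times agree at each concentration and match the saturation curve. Label the capacity with the radioligand used.

It is tempting to regard the lost signal as spoiled receptor, but continuing inactivation would not stop at a steady level. The likelier cause is gradual redistribution into lower-affinity states, although the mechanism remains unsettled. Recovery after a late saturating addition of radioligand would support that reading. Neither single-exponential dissociation nor a Hill coefficient near 1 justifies stopping after five dissociation half-lives.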